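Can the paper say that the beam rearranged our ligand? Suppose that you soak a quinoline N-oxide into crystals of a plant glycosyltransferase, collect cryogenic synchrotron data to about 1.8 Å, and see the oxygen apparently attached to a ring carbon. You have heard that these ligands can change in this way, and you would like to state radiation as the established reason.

The usual response is to blame radiation damage, but a map cannot tell you when the oxygen moved. The change is known in a bacterial IMP dehydrogenase, which justifies checking your enzyme. X-rays are a possible cause, and they do drive similar rearrangements elsewhere. However, the isomer might arise beforehand, perhaps under light, and be bound selectively.

Secure the observation first. Calculate a simulated-annealing omit map without the ligand or site waters, exclude a ring flip, and look for oxygen density 1.2–1.4 Å from a carbon next to nitrogen. Refine each isomer under one protocol, with N–O near 1.30 Å or C=O near 1.24 Å. Let residual peaks, oxygen B-factors and hydrogen bonding decide.

To investigate timing, compare washed crystals that have never seen the beam with fresh stock by HPLC. Detecting the isomer shows that X-rays are unnecessary for its formation, whereas detecting only N-oxide points toward them.

With the map alone, deposit the supported species, identify both the added and modeled compounds, and describe radiation only as a possible explanation.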